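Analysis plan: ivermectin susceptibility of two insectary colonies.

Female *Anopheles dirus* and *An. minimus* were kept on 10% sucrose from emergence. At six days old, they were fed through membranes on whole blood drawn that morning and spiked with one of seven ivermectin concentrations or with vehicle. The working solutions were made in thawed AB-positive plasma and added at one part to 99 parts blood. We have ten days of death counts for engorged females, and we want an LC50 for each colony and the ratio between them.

A hasty fit would attribute every death to ivermectin and could make both colonies look too susceptible. We will therefore estimate background mortality along with potency.

We also considered whether the meal could distort the ratio. That happens when plasma replaces blood, because at equal concentrations plasma kills fewer *An. dirus* but more *An. minimus*. Here the females drank fresh whole blood, and plasma was only the 1% carrier. No adjustment or additional feed is needed. Prolonged multivitamin feeding can inflate the *An. dirus* LC50, but these adults received none.

The standard analysis will proceed as follows:

1. We will tabulate day-ten deaths among engorged females by species, concentration and cup.
2. For each species, we will fit mortality = b + (1 − b) × C^h / (LC50^h + C^h) by binomial likelihood, including the vehicle controls. C is blood concentration, b is baseline mortality and h is the slope.
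3. We will confirm that the tested concentrations bracket each LC50.
4. We will report both whole-blood LC50s and their ratio with 95% confidence intervals.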